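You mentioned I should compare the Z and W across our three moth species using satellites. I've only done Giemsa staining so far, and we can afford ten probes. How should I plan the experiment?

I'd sequence a male and a female of each species at low coverage, choose satellites from one joint analysis, and hybridize the same panel to all three species.

1. Get about 1x coverage of PCR-free, 150 bp paired reads per animal, ideally from two or three individuals per sex.
2. Run comparative RepeatExplorer2 with TAREAN on Galaxy, subsampling to equal coverage, around 0.1 to 0.25x. Consistent female enrichment suggests W linkage, while Z satellites can be at most about twofold male-enriched.
3. Order roughly four sex-biased candidates, mainly for the W, and three highly or moderately abundant shared families regardless of ratio, as labelled 40 to 50 base oligos. Autosomal copies can hide W enrichment, and equal amounts can sit at different positions on Z and W. Save three probes for a second round.
4. Spread pachytene chromosomes from larval or pupal gonads, since moth mitotic chromosomes are tiny and lack a centromeric constriction.
5. Identify the WZ bivalent using labelled female genomic DNA with excess unlabelled male competitor.
6. Hybridize two satellites at a time overnight at 37°C, scoring signal position and number in about ten spreads from three animals per sex.

Moths are often poor in satellites, so W-enriched transposons, labelled by PCR, are a good fallback. If nothing marks the Z, use BACs or pooled fragments of conserved Z genes, which also establish homology more reliably.

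While waiting for sequences, stain female Malpighian tubules with orcein. A sex chromatin body suggests a differentiated W, although its absence doesn't exclude one.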